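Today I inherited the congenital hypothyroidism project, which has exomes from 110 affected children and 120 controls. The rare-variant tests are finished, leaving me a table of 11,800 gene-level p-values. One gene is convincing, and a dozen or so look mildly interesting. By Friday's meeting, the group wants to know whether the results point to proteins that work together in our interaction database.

The decision that matters is the HotNet2 input list: I will heat network genes with a false discovery rate below 0.5, or the top 20 if fewer pass. With this table, I expect to need the fallback.

For the rates, I will rank all 11,800 p-values in ascending order, multiply each by 11,800 over its rank, and take running minima from the bottom upward. Selected genes get −log p, and the remainder get zero.

Including nonsignificant genes feels odd, but a weak test still ranks many causal genes highly, and connectivity can sort through them. Diffusion will not rescue any I omit. A 0.05 cutoff might not even leave enough to run. Could I take 100 to be safe? No, because high-ranking null genes would link up and could dominate the answer. A local FDR inflection is too erratic to help.

With so few children, perhaps half the reported genes will be wrong even so. On Friday I will show all four δ settings, each member's evidence, and our convincing gene separately if it is isolated.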